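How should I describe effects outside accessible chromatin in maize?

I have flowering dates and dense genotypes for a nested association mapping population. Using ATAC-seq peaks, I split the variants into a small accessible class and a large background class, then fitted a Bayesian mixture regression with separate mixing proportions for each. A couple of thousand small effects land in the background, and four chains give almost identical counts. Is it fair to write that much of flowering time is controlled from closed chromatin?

Those counts alone cannot support that sentence. Your families inherit long chromosome segments, so each peak variant travels with many background variants. The model can barely distinguish them when an effect is small, and may credit the background even if every causal variant lies in a peak. Four converged chains can all do the same thing.

Don't dismiss the background effects either. Leakage can involve a small minority of fitted effects or most of them. What is known comes from limited simulations, so measure it in your own material:

1. Keep your actual genotypes, lines and peak classes, and simulate phenotypes at your trait's heritability with causal variants only in peaks.
2. Build further scenarios with increasing fractions of causal variants in the background.
3. Refit several replicates of each with your original settings.
4. Compare counts by class and effect size with your real table, and report every scenario that matches.

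If peaks-only matches, the counts cannot establish a background contribution or rule one out. If matching requires many background causal variants, your interpretation has support.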